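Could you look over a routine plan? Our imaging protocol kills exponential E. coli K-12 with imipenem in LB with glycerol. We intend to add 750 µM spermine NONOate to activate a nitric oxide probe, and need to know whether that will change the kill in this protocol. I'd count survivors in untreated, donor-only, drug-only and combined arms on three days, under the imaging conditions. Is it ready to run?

A possible negative from well-fed cells always catches my eye, since abundance can cover up effects that hardship would expose. Mammary cells with unbroken access to growth supplements, for instance, can form colonies as though their tumour suppressor p53 were irrelevant, possibly because nothing stresses them. Likewise, nitric oxide protects E. coli far less in broth than in minimal glucose, probably because the cells keep more of their proton motive force.

That only misleads someone who carries the result beyond the conditions tested. You are asking about your imaging protocol and testing exactly that, so protection in another medium couldn't change your answer.

Run it as written. Divide final by initial counts in each arm, compare combined with drug-only survival for each day, and record the difference as the donor's effect in your protocol.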